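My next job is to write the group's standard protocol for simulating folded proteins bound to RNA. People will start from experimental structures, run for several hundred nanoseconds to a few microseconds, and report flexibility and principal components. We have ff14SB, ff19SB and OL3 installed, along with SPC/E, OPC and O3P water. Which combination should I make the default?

Polarizable water sounds the most realistic, but O3P with ff19SB/OL3 disorganizes some of these proteins within hundreds of nanoseconds. It starts in long loops and chain ends, and our usual plots would present it as broader sampling.

So I'll require fixed-charge water with matching ions. OPC is workable with simpler RNA, but in microsecond runs it disrupts some intricate RNA folds, and the L1 stalk loses much of its protein-RNA interface even before its RNA fold. Long runs and RNAs rich in 2′-OH tertiary contacts will start with ff14SB/OL3 in SPC/E. Anyone using OPC will compare native protein, interface and RNA tertiary contacts with matched replicas of that setup, and view repeated, lasting losses unique to OPC as probable damage.

Is this sure to work? I can rely on fixed-charge water preserving proteins better than O3P. I can't promise accuracy, since the SPC/E setup in particular can be too compact. Unrestrained zinc also often escapes, and restraints are only worth trying, in a short run first. I'm making SPC/E with ff14SB/OL3 the default, with contact plots required through the final frame.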